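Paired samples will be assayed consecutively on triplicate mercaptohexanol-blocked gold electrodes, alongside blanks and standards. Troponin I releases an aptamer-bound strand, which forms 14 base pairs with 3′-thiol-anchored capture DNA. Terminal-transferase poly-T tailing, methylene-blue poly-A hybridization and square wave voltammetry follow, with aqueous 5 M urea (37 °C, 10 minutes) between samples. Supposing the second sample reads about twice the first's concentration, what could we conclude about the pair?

Let's sketch what could survive between samples. The capture strand is anchored through its 3′ end, so terminal transferase has no free hydroxyl to extend there. The tail grows on the released strand, and the whole labelled assembly hangs on just 14 base pairs.

Can we melt those in time? Such a duplex melts at roughly 40–50 °C in ordinary salt. Urea at 5 M lowers that by roughly 10–15 °C, and washing without added salt lowers it substantially further. At 37 °C we expect dissociation within seconds to a minute, against ten minutes available. The long poly-A/poly-T duplex needn't melt, because it leaves with the strand. On a linear response, equal samples would need nearly complete carryover to mimic a doubling. A logarithmic calibration is less forgiving, but we expect very little residue, and a blank after stripping would reveal it.

Could we be damaging the layer instead? Gold–thiol attachment tolerates this mild wash well, and a small loss of probes would tend to lower the second reading.

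So, with both readings within the standard curve, we can conclude that the second sample contains about twice as much troponin I as the first.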